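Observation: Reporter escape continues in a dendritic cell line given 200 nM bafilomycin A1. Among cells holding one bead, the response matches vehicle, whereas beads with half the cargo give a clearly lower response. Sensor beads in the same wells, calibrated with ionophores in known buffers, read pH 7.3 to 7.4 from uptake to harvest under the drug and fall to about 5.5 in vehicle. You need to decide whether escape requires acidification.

Take the result at face value and report that acidification is dispensable for this cargo in these cells, within the sensitivity of the assay.

Unchanged escape can mislead when bafilomycin only partly neutralises the phagosome. Even 0.5 µM can leave a small pH drop and permit escape that ammonium chloride would abolish. Where pH is unknown, the claim must stop at "strong acidification is not required" until it has been measured and a second neutralising treatment tried. Experience differs among laboratories, which is why the answer should be checked in the cells being used.

Your sensor beads supply that check. They are calibrated, they cover the whole assay, and they remain neutral under the drug while registering acidification in vehicle. There is no leftover acidity to explain the escape, so you do not need an ammonium chloride arm to exclude it.

Plot the pH time course beside the escape data, include the half-cargo control to show what size of loss was detectable, and proceed with the usual comparison of drug and vehicle.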